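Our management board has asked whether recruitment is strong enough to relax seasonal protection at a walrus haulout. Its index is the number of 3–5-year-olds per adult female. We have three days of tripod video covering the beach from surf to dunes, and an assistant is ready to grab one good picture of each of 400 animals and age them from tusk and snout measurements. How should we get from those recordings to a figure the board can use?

A quick index from those pictures would probably overstate recruitment. Unnoticed tilt shortens a tusk by the cosine of the angle, so 25 degrees turns a width ratio of 0.70 into 0.63 and an adult into a juvenile. Each such mistake both enlarges your numerator and shrinks your denominator.

1. Select animals randomly across the entire beach, because dependent young gather near the water.

2. Review about 40 seconds before and after each selection frame. Choose the view with the tusk most nearly at right angles to the line of sight. This step matters most, so do it however good the first picture seems.

3. Divide tusk length by snout width for frontal views, or by snout depth for side views. Female classes 2, 3, 4–5, 6–9, 10–15 and over 15 begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 for width, and 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13 for depth. Use body size for calves and yearlings.

4. Assign unmeasurable animals visually to 0–2, 3–5 or 6+ where you can. Discarding them loses the youngest disproportionately.

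5. Score a subsample on both the first acceptable frame and the best one. For each initial class, report the fraction reassigned and the mean signed change, with an interval from bootstrapping animals. Combine unstable classes.

6. Divide the count of 3–5-year-olds by the count of females aged 6+, using best-frame ages wherever available.

If you cannot review the video, give the board the broad classes and say the index is probably inflated. Broad assignments are fairly stable overall, but perhaps a quarter to a third of apparent juveniles could be adults. Evidence for that fraction is too thin to correct your counts, which is why step 5 matters. Even ideal views leave considerable natural overlap between ages 4–5 and 6–9, so a narrowly favorable index is weak support for relaxing protection.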